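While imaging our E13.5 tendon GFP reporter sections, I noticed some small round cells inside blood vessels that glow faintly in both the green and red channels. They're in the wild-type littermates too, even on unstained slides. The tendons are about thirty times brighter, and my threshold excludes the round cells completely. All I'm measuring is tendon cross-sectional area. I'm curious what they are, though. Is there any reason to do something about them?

They're almost certainly embryonic red blood cells, and you don't need to do anything about them. At E13.5, many are still nucleated primitive erythrocytes from the yolk sac, hence the round shape. Their haemoglobin-rich contents autofluoresce across green and red channels, particularly after aldehyde fixation. Seeing them in unstained wild types confirms that the glow is unrelated to your reporter or staining.

Since your threshold excludes them completely, they won't affect tendon area. Keep your exposure and threshold consistent and carry on. If they're visible in a figure, just identify them as autofluorescent blood cells in the legend.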